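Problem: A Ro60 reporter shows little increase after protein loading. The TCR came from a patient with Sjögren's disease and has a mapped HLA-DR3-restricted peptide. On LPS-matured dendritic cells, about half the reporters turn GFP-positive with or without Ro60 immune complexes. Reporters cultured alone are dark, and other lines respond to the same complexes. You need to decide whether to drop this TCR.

Likely cause: The dendritic cells may be displaying their own Ro60, masking the response to loading.

Action: Retain the TCR. Treat unloaded and loaded cells with HLA-DR blocker or isotype (10 µg/mL each). Subtract the blocked unloaded value from its isotype counterpart; a drop beyond replicate noise shows an HLA-dependent baseline. Retest 50,000 reporters on 50,000 monocytes or 300,000 PBMCs from that donor, looking for a blockable rise with complexes.

Caution: This behavior is sparsely documented. Confirm the source through Ro60 knockdown and additional donors matched only at the restricting allele.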